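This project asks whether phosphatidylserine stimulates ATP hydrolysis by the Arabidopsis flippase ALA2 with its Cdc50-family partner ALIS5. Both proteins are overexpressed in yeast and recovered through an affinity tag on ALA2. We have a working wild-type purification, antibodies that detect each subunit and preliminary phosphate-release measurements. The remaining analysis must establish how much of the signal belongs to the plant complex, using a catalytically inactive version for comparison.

The primary control will carry a glutamate-to-glutamine substitution in the actuator domain's dephosphorylation motif. We will not rely on replacing the phosphorylated aspartate, because this can severely reduce expression of both subunits. In yeast Drs2p–Cdc50p, D560N has that effect, whereas the glutamate mutant E342Q purifies normally. A sparse preparation also carries less of any contaminant bound to the complex, making lost activity ambiguous. That precedent is qualitative and concerns one complex, so we will test both substitutions in ALA2.

Before scale-up, we will blot equal amounts of membrane protein for ALA2 and ALIS5. Pilot eluates representing equal culture volumes will be quantified against wild-type dilutions. We define r as mutant yield per litre divided by wild-type yield per litre. Production will require the wild-type volume divided by r, and constructs needing impractical volumes will be dropped.

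The endpoint is the rate with activating lipid minus the rate without it. We will accept a control with normal amounts of both subunits, comparable background per volume of equivalently prepared eluate and no lipid stimulation.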